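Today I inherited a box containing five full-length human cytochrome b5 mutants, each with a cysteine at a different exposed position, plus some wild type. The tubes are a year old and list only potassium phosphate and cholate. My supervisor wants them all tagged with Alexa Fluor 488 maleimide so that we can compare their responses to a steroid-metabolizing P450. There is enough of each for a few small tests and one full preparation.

With only one preparation each, I need to know that the thiols are free before spending dye. A year without reductant could have left disulfide dimers. My habit is to add TCEP and carry on, but a b5 dimer can survive that. The evidence is too limited to predict which mutants will, so all five get a nonreducing gel, untreated and after 10 mM DTT for 30 minutes at room temperature. If a band at double the mass persists, I'll adjust time and concentration.

Once I have monomer, I'll desalt carefully so that DTT cannot eat the maleimide, then go straight into fivefold dye for two hours at room temperature and pH 7.4. The cysteine-free wild type goes alongside and should stay nearly dark after cleanup.

If labeling is weak, I must resist leaving it overnight. Lysines would pick up dye, and I could get convincing P450 responses from five probes labeled in much the same wrong places. I'll recheck reduction and desalting instead. Before comparing positions, I want tryptic digests and tandem mass spectra showing dye only on each cysteine.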